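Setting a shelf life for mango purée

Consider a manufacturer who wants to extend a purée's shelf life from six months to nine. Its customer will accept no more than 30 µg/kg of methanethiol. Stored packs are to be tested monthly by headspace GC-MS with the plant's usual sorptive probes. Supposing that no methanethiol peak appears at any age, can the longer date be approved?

An empty chromatogram supports the extension only if the method would reveal a failing pack. Steel-cored probes can miss methanethiol in spiked mango purée at hundreds of µg/kg, many times this customer's limit. That is reason to check before trusting them with thiol formed during storage.

Base the measurements on a thin-film SPME device and a single glass-jacketed PDMS stir bar, which together measure to approximately 5 µg/kg. Suspend both over 3 g of purée and internal standard in a closed 20 mL vial, extract at 40 °C for 150 minutes, and desorb them in the same tube. Build a calibration in purée from 5 to 100 µg/kg. The quantitation limit is ten times the standard deviation of the lowest standard's response, divided by the slope.

Sampler performance differs among laboratories. Test both samplers in triplicate on the product itself, unspiked and fortified solely with methanethiol at 10 and 100 µg/kg. The probe may stay if it recovers the thiol without extra polysulfides.

Approve nine months against this specification only when spikes are recovered and stored packs remain within 30 µg/kg throughout.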